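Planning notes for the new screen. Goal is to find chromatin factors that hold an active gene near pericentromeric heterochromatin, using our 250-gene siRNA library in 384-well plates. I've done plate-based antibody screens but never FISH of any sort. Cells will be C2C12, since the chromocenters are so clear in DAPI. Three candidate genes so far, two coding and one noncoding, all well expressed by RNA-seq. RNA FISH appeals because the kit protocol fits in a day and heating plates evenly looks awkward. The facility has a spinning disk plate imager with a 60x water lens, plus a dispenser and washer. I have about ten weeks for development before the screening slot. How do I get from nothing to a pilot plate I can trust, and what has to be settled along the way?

I should build this on DNA FISH. RNA FISH loses the locus whenever a knockdown silences it, and those could be my best hits. Some RNAs also accumulate away from their gene, so even one clean spot may misplace it. Intronic RNA probes can be the follow-up assay.

1. In weeks 1 and 2, I'll order labelled oligo pools or BACs spanning 100 to 200 kb for all three genes and learn on coverslips with someone experienced. I need to fix on myoblasts or myotubes, since differentiation clusters chromocenters, and check copy number, since C2C12 is aneuploid.

2. In weeks 3 and 4, I'll choose the gene. Expression says nothing about position, so it must associate with chromocenters more than a control active gene does, including when transcribing. Before using any candidate's RNA to mark active alleles, coding or not, I'll confirm by combined RNA and DNA FISH that its spots consistently lie within about 1 µm of the locus in C2C12, then measure position from the DNA signal. If no gene qualifies, I need new candidates before going further.

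3. Weeks 5 and 6 move to glass-bottom plates. My starting protocol is 4% PFA for 10 minutes, 0.5% Triton for 20, 0.1 M HCl for 10, then equilibration in 50% formamide/2x SSC. I'll denature with probe at 85°C for about 7 minutes and hybridize sealed overnight at 37°C. A flat metal block should solve the heating, which I'll check with a uniformly stained plate.

4. Weeks 7 and 8 cover reverse transfection, starting at 20 nM for 72 hours with cells staying subconfluent, and analysis. I'll measure 3D distance to the nearest chromocenter edge in about 500 nuclei per well, also recording chromocenter number, size and DNA content to flag indirect effects.

5. Weeks 9 and 10 are for two independent pilot plates with scattered nontargeting wells, a lethal siRNA for transfection, and candidate positives. Trichostatin A is worth trying, but may disrupt the chromocenters themselves.

I'll proceed if about 90% of nuclei are scorable, edge effects are small, and a control shift reproducibly exceeds well-to-well scatter. If denaturation blurs DAPI, I'll add a major satellite probe, and if 384-well handling fails, 250 genes is manageable in 96-well plates. Timing the imaging early will tell me whether the slot is long enough.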